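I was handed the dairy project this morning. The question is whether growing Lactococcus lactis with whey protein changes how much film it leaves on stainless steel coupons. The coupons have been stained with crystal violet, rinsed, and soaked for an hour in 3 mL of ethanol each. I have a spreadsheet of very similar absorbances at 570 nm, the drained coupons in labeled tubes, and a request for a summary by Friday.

First I need to extract these very coupons again, using 10% (v/v) acetic acid. Each gets 3 mL for an hour, with the stained surface covered, and I will read the liquid at 570 nm against acetic acid. Controls and clean-looking coupons go in too, especially as faint purple is hard to see on steel.

My reason is that a protein-rich film might give up a smaller share of its stain to ethanol. The spreadsheet could then show agreement even though the groups bound different amounts. More replicates would only reproduce that bias. I don't know whether whey does this, and the second extract is how I find out.

If stain lingers, I will repeat the soak throughout until readings approach the blank. I also need sterile coupons processed with and without whey, plus dye standards in both solvents. For each extract, I will multiply blank-corrected absorbance by dilution factor and volume, then divide by the appropriate standard slope to get mass.

Friday's summary will show both fractions and a confidence interval for the difference in their sums. I will call this bound dye, since deposited protein may stain along with the cells.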